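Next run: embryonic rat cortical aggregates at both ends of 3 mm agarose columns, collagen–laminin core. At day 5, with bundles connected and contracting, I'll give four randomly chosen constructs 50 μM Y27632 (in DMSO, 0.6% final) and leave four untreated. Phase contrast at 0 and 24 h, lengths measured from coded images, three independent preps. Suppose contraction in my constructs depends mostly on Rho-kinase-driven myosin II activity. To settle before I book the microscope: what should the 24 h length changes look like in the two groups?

Your groups differ in solvent as well as inhibitor, so any DMSO effect will not cancel when you subtract the untreated change. At 0.6%, roughly 85 mM, it is above the level I would choose for neurons and could shift contraction modestly. To mimic strong Rho-kinase inhibition, however, it would have to nearly stop the bundles pulling, and to mask it, it would have to restore force with myosin largely switched down. Neither is likely over 24 hours. It mainly muddies the exact size of the drug effect.

Dosing also disturbs the constructs, and a medium change could nudge a loosely anchored aggregate. That should be small beside a day of sustained shortening, and handling both groups identically removes the difference. Measuring each construct against its own starting length deals with unequal contraction before day 5.

On your assumption, the untreated bundles should keep shortening, drawing the aggregates inward, while the Y27632 bundles should shorten much less and stay near their 0 h length. The drug should cross the agarose within roughly an hour, and 50 μM is ample. Some residual shortening or slight relaxation would fit, but I would not expect a return to 3 mm, since removing tension does not push the aggregates apart. Book the microscope, and either give the controls 0.6% DMSO or make up Y27632 dihydrochloride in water, so that the difference can be assigned cleanly to the inhibitor.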